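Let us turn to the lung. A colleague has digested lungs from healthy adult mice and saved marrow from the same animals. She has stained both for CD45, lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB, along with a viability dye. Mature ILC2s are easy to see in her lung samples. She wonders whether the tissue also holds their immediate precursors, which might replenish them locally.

I would have her open the marrow files first, because that is where we understand the stages best. There, cells are already losing α4β7 when IL17RB arrives, yet they hold on to IL18Rα until after ST2 comes up. If she insists on high α4β7 to find a precursor, or low IL18Rα to show commitment, she throws away her own reference population.

So she takes live CD45⁺ singlets, narrows to Lin⁻ CD127⁺ CD135⁻, then to ST2⁻ IL18Rα⁺, and ends on PD-1⁻ IL17RB⁺. She records α4β7 but draws no gate on it.

Next she repeats that path in lung, with lung fluorescence-minus-one controls and a check that digestion preserves the markers.

Can she call the matching cells committed precursors? She can do so only tentatively, since their identity in lung is less certain. She should check that T-bet and RORγt are absent and see whether sorted cells become CD25⁺ ICOS-high ILC2s on OP9-DL1 with IL-7 and SCF. Even success would show their potential without proving that they replenish ILC2s inside the animal.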